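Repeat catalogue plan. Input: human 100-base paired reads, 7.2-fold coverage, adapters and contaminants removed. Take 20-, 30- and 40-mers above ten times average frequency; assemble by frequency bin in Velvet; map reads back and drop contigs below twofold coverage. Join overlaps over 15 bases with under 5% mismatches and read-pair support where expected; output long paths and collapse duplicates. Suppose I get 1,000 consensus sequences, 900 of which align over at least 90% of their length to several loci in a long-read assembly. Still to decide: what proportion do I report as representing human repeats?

The method relies on repeated sequence contributing k-mers in proportion to its copy number. At 7.2-fold coverage, a single-copy k-mer appears only a handful of times, so a threshold of ten times the average mainly retains sequence present in roughly ten or more copies. Binning by frequency groups k-mers of similar abundance, Velvet builds them into contigs, and overlap joining reconnects pieces split by variation between copies. Each output is a consensus, which need not match any single copy exactly.

The step that could mislead is the joining. An overlap of little more than 15 bases could link unrelated fragments through a shared motif or poly(A) tract, creating a sequence found in no genome. Read-pair support limits this, and the long-read comparison tests it directly. A chimera of unrelated pieces would align in separate parts at different places. It would not align over at least 90% of its length at one locus, let alone at several. The 900 that pass therefore have their overall structure confirmed by data assembled without these joins. A short erroneous end could escape the test, but would not change the fact that the sequence represents a repeat. Any substantial chimeras are confined to the other 100.

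Those 100 should be listed as unconfirmed. They may include misjoins, but also real repeats whose copies are mostly truncated or divergent, or which are poorly represented in the long-read assembly.

Report 90%, with the criterion stated: "Of 1,000 consensus sequences, 900 (90%) represent human repeats, each aligning over at least 90% of its length to multiple loci in a long-read assembly." This is the validated share of the catalogue, and the true share may be somewhat higher.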